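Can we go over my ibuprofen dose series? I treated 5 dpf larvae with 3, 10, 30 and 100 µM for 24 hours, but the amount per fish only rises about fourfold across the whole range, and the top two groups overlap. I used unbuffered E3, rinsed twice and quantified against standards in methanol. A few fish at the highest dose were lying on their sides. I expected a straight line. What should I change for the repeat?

Buffer the medium first. Ibuprofen is a weak acid, with a pKa around 4.5 to 5, and enters mainly in its neutral form, so small pH shifts in unbuffered E3 can change uptake considerably. Use 10 mM HEPES at pH 7.2, adjust after adding drug, and check each dose at the start and end. Acidification by the drug would increase uptake, though, so pH alone probably doesn't explain your plateau.

Toxicity is my first suspect for the overlap, since fish on their sides may have poor circulation and altered uptake. Repeat with 1, 3, 10, 30 and 50 µM, with DMSO matched at 0.1% or less and at least three pools of ten per dose. Score posture and heartbeat, and analyze affected fish separately. Add a 2 hour harvest, because proportional uptake early that flattens by 24 hours points to toxicity or changing clearance. Internal levels can even fall overnight in a constant bath. That varies with drug and setup, so compare the two harvests before treating 24 hours as peak exposure.

Next is the calibration, as methanol standards don't account for extraction loss or ion suppression. Prepare standards in blank larval homogenate and add ibuprofen-d3 before extraction. You can test your existing top extracts now by diluting them fivefold and tenfold. If the corrected amounts rise, suppression or detector saturation is compressing the curve.

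Measure the bath at 0 and 24 hours too, allowing about 1 mL per larva, to catch incomplete dissolution or depletion. Keep the rinses cold, quick and identical, and include untreated fish and a brief dip control, since background or carryover can inflate the low end.

If the curve still bends with healthy fish and a sound assay, it may be real, as ibuprofen's protein binding is saturable. In that case, report effects against measured internal dose.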